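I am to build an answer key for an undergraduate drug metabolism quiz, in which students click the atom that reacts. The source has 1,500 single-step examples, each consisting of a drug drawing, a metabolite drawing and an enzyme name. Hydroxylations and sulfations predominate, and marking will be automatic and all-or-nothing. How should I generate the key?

An enzyme name supplies no atoms, so the second drawing usually has pieces that the first cannot account for. An algorithm seeking a correspondence may cover the shortfall by moving an old piece into the new position, leaving apparent changes at both ends of the move.

In my examples, a drug's carbonyl oxygen could be passed off as the new hydroxyl. The key would then demand a click on an unreacted carbonyl, and a student with the right answer would fail.

So I cannot take just any mapper. RXNMapper makes this kind of assignment, which probably explains why it yields about three times as many partly correct labels as maximum common substructure (MCS) alignment, and nearly 20 points fewer exact ones. LocalMapper equals MCS for exactness, on the one database behind this ranking.

I will use MCS after standardising charges and tautomers. Since alignment alone leaves about a third of labels inexact, I will add a rule: when the metabolite contains the whole drug, the answer is the atom gaining a neighbour, with symmetry equivalents accepted. All other pairs I will review myself, including dealkylations and ester cleavages, where alignment alone marks the wrong atom.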